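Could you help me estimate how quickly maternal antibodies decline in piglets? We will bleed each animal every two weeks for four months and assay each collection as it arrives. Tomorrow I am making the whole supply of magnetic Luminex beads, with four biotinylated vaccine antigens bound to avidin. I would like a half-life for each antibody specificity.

Your slopes depend on stable beads. Refrigerated ones would age alongside the piglets, and antigen-specific signal gains or losses would distort the half-lives. Immediately after loading and blocking, freeze each region at −80°C in single-run aliquots, using normal storage buffer. Thaw each only once. Confirm after 24 hours that frozen and refrigerated beads give matching serum titrations, and track freshly thawed control serum on every plate, since long-term evidence is thin. Then regress natural-log antibody concentration on age, allowing for repeated measurements, and calculate half-life as −ln(2) / slope.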